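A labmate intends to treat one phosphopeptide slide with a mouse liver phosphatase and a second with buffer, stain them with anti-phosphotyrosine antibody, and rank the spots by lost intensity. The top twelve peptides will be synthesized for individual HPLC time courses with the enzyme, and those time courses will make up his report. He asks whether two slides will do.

Comparing enzyme with buffer is the standard screen, and its weakness is that antibody staining can drop without dephosphorylation. That matters when faded spots are declared substrates or fed straight into a motif. Here they only determine which twelve peptides go to HPLC, where product is measured directly. A false hit will cost him some time and will be caught before it becomes a claim. Extra mutant slides are unnecessary for this purpose. He should run the two slides, rank by 1 − (enzyme signal / buffer signal), and proceed with his twelve time courses.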